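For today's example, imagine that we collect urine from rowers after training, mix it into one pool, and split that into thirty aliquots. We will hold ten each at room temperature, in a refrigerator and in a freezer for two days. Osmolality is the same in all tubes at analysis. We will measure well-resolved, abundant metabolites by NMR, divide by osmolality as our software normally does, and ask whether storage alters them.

A hasty reader would see athletes' urine and an osmolality correction, and wrongly write off any storage difference as a dilution artifact. Let us recall what that artifact requires. You need a reading that fails to fall as urine gets more watery, and you need to compare samples of different osmolality. Divide an unchanging 12 by 800 and then by 200, and you have invented a fourfold increase. That is why, when comparing people before and after a long drink, we examine raw concentrations against osmolality before dividing.

Now look at our tubes. They come from one pool, and they share one osmolality at analysis. Call it O. If a metabolite reads A after refrigeration and B after freezing, the normalized comparison is (A/O)/(B/O), which is exactly A/B. Even a reading that paid no attention to dilution could gain no false difference from that step.

We have no reason here to discard a metabolite for failing to follow osmolality, because osmolality does not vary. Let the software divide, and compare the three storage conditions as usual.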